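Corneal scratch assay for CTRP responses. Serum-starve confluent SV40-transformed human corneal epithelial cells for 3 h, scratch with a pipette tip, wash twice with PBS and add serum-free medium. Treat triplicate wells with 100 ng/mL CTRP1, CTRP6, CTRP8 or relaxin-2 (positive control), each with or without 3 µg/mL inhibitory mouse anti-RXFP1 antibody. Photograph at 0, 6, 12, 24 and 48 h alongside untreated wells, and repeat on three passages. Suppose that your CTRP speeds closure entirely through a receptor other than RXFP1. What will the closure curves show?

What else am I putting on these cells? The antibody is the main candidate, since it could slow closure by itself and imitate a specific block. At 3 µg/mL, roughly 20 nM, mouse IgG is unlikely to be toxic to corneal epithelium. Blocking baseline RXFP1 signalling would matter only if the cells' own ligand drove a substantial share of closure, which seems unlikely after washing and replacing the medium.

The antibody's buffer comes along too. If a 1 mg/mL stock contains 0.1% azide, I would be adding roughly 50 µM, well below the millimolar levels normally used to shut down cellular respiration. I would expect little effect, although I would choose an azide-free stock and add antibody-only and isotype wells to measure any shift.

Then there are the plastic, PBS and serum-free medium. Plastic can adsorb some dilute CTRP, washing can loosen wound edges, and serum withdrawal slows the cells. These affect wells with and without antibody alike, so they could shrink the response but should not create antibody sensitivity.

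I expect the active CTRP to close the wound faster than untreated wells, with its curves essentially overlapping in the presence and absence of anti-RXFP1. Relaxin-2 should also speed closure, but the antibody should pull its curve back towards untreated, showing that the block works. Separation will probably be clearest at 12 to 24 hours, and the curves may converge by 48 hours as the wounds close.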